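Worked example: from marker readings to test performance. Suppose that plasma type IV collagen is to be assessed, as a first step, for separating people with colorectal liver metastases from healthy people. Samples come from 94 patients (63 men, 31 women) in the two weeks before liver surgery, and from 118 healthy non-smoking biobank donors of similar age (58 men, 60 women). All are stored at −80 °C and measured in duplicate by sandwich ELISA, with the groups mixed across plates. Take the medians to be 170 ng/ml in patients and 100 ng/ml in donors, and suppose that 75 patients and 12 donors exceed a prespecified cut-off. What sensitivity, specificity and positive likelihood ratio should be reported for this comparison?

I'll begin with the counts. Among 94 patients I have 75 true positives and 19 false negatives, and among 118 donors I have 12 false positives and 106 true negatives. The cut-off was prespecified and the groups were mixed across plates, so I can use those counts directly.

I do notice that men make up 67% of patients but 49% of donors. Could that inflate performance? Even if all 12 positive donors were men, reweighting the donors to the patients' sex ratio would only lower specificity from about 90% to 86%. That extreme case leaves the separation largely intact, and the real effect is probably smaller.

I also wonder about using healthy non-smokers as controls. Type IV collagen can rise with liver fibrosis and other disease, so specificity could be appreciably lower in a clinic. But the stated aim is a first comparison with healthy people, and these donors suit that question. This limits where I can apply the figures without changing the calculation.

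I would report a sensitivity of 75/94, or 79.8% (approximate 95% confidence interval 71–87%), and a specificity of 106/118, or 89.8% (83–94%). The positive likelihood ratio is (75/94)/(12/118), or about 7.8 (4.5–13.5). A result above the cut-off is thus nearly eight times as frequent in patients awaiting surgery for colorectal liver metastases as in these healthy donors.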